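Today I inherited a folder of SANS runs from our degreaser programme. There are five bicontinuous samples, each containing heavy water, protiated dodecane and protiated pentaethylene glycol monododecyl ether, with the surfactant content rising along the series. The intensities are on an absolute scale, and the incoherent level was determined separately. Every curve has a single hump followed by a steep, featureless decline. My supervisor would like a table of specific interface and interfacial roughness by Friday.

Before choosing a model, I should ask what sits at the interface. With rhamnolipids or other bulky hydrogenous sugar surfactants, the hydrated heads probably form a third level of scattering length density. The additional high-q signal can make a one-step fit return too little roughness and too much area, and I would have to qualify or withhold those numbers.

This surfactant is C₁₂E₅, however, which is a plain ethoxylate. That concern does not apply, and I can use the standard diffuse-interface Porod treatment.

I will subtract the known background and fit I = Kq⁻⁴exp(−q²t²) beyond the hump, looking at the q⁴exp(q²t²)I plateau as I would for any such fit. Then I will evaluate Q = ∫q²I dq, extrapolating the ends in the same way for all five curves. The specific interface follows from S/V = πφ(1−φ)K/Q, where φ is the oil volume divided by the combined oil and water volume.

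Friday's table can list S/V and t as ordinary fitted results with error bars. I see no reason to request more beam time.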